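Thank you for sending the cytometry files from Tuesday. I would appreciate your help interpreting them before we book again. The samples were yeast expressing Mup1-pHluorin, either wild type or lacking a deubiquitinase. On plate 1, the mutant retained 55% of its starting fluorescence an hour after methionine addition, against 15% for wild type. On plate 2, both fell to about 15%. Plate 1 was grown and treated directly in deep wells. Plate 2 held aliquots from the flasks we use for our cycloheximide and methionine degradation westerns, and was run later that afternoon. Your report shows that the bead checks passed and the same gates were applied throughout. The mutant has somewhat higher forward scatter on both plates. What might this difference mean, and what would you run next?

My best guess is that the plate 2 aliquots contained cycloheximide and plate 1 did not, so first check when they were taken. If so, the mutant may internalize Mup1 normally but recycle more of it to the surface, which the drug could hide. The possibilities, in order, are:

1. Inefficient endosomal sorting lets Mup1 recycle, and cycloheximide blocks its return, leaving time for sorting and quenching. The drug can block recycling of the uracil permease Fur4, but this needs checking for Mup1.
2. Continued synthesis sustains the mutant's signal, and cycloheximide removes the difference.
3. Growth conditions expose a real defect. Poorer aeration or higher density in deep wells could aggravate the ubiquitin shortage seen in some deubiquitinase mutants. This becomes my favourite if both plates had the same drug treatment.
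4. Plate 2 had longer in methionine while waiting, allowing a slow mutant to reach the same 15% floor. Standing without glucose, or in azide, can also acidify the cytosol and quench pHluorin.

The beads and gates make an instrument fault unlikely. Higher forward scatter suggests larger cells, but it appears on both plates and doesn't explain the discrepancy.

For the next booking, I would do the following:

1. Grow three independent cultures of each strain in both flasks and deep wells, without methionine, to an OD600 of about 0.5.
2. Split each into untreated, methionine only, cycloheximide only and both, at your usual doses.
3. Read live at 0, 30, 60 and 90 minutes, staggering additions to match the reading order. Reread a few wells after a delay like Tuesday's.
4. Include untagged cells of both genotypes, and compare background-subtracted medians as well as percentages.

If the difference disappears with cycloheximide in both vessels, check repression by MUP1 qPCR, then repeat without the drug using GAL-driven Mup1 shut off with glucose. Retention despite shutoff favours recycling. To confirm the block, image whether internalized Mup1 returns after methionine washout, with and without cycloheximide, including an ESCRT mutant such as vps37Δ. If the difference follows the vessel, blot for free ubiquitin and try rescuing with extra ubiquitin. If the mutant merely catches up, compare half-times.

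Take a quick microscope look at 60 minutes too. Bright rims mean Mup1 has stayed at the surface or returned to it, while puncta suggest delayed endosomal sorting.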